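When is a negative control not zero? In bacterial promoter tests, DNA is placed ahead of a reporter gene. A reporter with no insert can read higher than the fragment's true background, for unknown reasons, so a real weak promoter ties with it and gets called inactive.

My other reading concerns PIR3.5, the supposedly inactive partner of the kinase inhibitor IPA-3. In some leukaemia cells it kills more than the inhibitor does, and subtracting it would make the drug look protective. Both controls lean the way the test sample should, and the subtraction erases something real.

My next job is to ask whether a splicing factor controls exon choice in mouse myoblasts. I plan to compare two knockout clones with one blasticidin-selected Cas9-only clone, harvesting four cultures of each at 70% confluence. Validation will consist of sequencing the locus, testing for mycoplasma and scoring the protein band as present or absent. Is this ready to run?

My zero is another processed sample that nobody has compared with untouched material. The Cas9-only clone corresponds to the empty reporter or the inactive compound, and would lean towards the knockout if it ran low on the factor. I might then see only the most sensitive exons and dismiss the rest. Unlike the promoter case, closer matching won't help, because I need to know what is normal.

It isn't ready, then. A selected control can show a band and function adequately with far less protein than its parent. That comes from one other line, so myoblasts need their own check. I'll blot several controls beside parental lysate at full, half, quarter and eighth strength, keep those near full strength, and add parental cultures to the splicing assay.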